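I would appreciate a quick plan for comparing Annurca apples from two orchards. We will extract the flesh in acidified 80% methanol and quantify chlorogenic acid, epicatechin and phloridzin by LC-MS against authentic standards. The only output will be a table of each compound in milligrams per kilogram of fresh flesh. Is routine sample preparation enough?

Yes, it is. Protein retained in these extracts complicates matters when enzyme inhibition is credited to polyphenols. You are measuring three identified compounds against standards, so there is no activity to misassign and no reason to add a protein fractionation.

Extract weighed replicates identically, keep them cold, then centrifuge, dilute and filter. Add a suitable internal standard, confirm retention times and fragment ions, and check recovery and matrix effects with spiked samples. Interleave the two orchards in the run, and report the calibrated concentrations per kilogram as planned.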